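A fly with two copies of a reporter gene makes twice the eye pigment of a fly with one, so a hasty reader sees no silencing. Yet at some insertion sites, for unknown reasons, unsilenced copies give far more than double. Assuming a doubling hides real repression.

Geneticists can be similarly misled when dating a population's spread from DNA differences. A model allowed only one expansion follows the stronger signal when there are two, so sites with one history receive different dates. Both analyses settle something beforehand, and the estimate inherits the mistake.

**Exercise**

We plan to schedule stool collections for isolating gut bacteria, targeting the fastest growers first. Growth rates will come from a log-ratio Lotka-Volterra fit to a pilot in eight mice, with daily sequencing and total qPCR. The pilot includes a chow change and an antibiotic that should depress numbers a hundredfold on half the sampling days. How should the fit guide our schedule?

**Solution**

The fit settles beforehand that total load never changes, so any real change must distort its coefficients. Constant load corresponds to the assumed doubling or the lone expansion, and growth rates to the silencing score or date. Unlike the pigment error, this one has no known direction, so no correction factor will rescue a mistimed collection.

Under wide load swings, relative and absolute growth rates can disagree completely, probably because the intercept takes up the missing effect. Interactions, the only terms multiplied by load, fare reasonably, and perturbation effects fare best, although the evidence is thin.

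Compute the variance of the pilot's totals after dividing by their mean. If it approaches or exceeds 1, set the relative growth rates aside. Multiply proportions by totals, and schedule collections from each taxon's observed recovery.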